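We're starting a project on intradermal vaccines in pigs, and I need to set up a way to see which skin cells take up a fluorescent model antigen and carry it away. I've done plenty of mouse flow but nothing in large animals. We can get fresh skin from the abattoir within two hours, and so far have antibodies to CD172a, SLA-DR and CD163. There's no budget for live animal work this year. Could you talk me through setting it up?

I'd inject antigen into skin explants, then compare the cells that crawl out with those left behind. This models departure from skin, though not arrival in lymph nodes. Arrange to get skin before scalding or singeing, which kills the cells.

- Transport it cold, clip, disinfect, trim the fat and wash in antibiotics with amphotericin.
- Inject 10 to 20 µg of Alexa Fluor 647 ovalbumin intradermally in 20 to 50 µl, raising a bleb. Far-red dye avoids most autofluorescence.
- Take 8 to 12 mm punches and float them, epidermis up, on RPMI with 10% serum and antimicrobials at 37°C. Start with six per condition from each of three pigs.
- Collect emigrants at 24 and 48 hours, using counting beads. Digest matched tissue at 2, 24 and 48 hours in about 1 mg/ml collagenase with DNase, titrating from three hours to overnight.
- Block with pig serum and gate live SLA-DR-positive cells. Provisionally, CD163-high cells are macrophages, CD172a-positive CD163-low cells include cDC2s and Langerhans cells, and CD172a-low or negative cells include cDC1s. Buy CADM1 and CD1 antibodies next.

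Include PBS and 4°C controls. Crucially, also expose unlabelled emigrants to medium from injected explants, because leaked antigen can label cells after they leave. If yields are poor, use 0.5 mm dermatome sheets and pool wells.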